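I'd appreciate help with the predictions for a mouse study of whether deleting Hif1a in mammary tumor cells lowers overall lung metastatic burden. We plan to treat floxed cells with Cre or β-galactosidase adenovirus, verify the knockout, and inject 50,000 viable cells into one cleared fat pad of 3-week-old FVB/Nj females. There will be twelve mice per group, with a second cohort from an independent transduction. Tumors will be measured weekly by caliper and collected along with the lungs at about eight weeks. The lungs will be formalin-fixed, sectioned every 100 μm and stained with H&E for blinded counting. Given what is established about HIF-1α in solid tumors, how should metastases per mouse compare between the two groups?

HIF-1α supports glycolytic adaptation, angiogenesis and invasion, so losing it should hinder both tumor growth and spread. If your study nevertheless gave a misleading result, I would look first at what happened after the knockout was verified. Cells that escaped Cre could expand in the mouse and supply metastases, making the groups look alike. To erase the difference, though, they would have to take over early enough to seed visible lesions by eight weeks. With efficient deletion, some dilution of the effect is more likely than its disappearance, and checking recombination in the harvested tumors would reveal substantial escape.

The other possibility is that knockout tumors seed fewer metastases simply because they are smaller. That is likely to contribute and could explain much of the difference. However, you are asking about overall lung burden at a fixed time, and slower primary growth is a legitimate route by which deletion could lower it. Size would become a problem only if you claimed a specific defect in metastatic ability, which would need a comparison at matched tumor size.

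I would predict fewer lung metastases per mouse in the Cre group than in the β-galactosidase group, probably alongside smaller primary tumors, with the same direction in both cohorts. Expect a reduction rather than abolition, with some overlap between individual mice. Your design supports concluding that tumor-cell Hif1a deletion lowers overall lung metastatic burden if the counts come out that way.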